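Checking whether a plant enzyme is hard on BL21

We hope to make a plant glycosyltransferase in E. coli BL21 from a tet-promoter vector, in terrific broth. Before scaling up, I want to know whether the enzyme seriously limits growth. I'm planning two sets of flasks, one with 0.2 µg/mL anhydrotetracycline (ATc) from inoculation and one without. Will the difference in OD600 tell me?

Not by itself, because ATc plus a vector can slow growth with no insert present. That happens in E. coli CFT073 in LB, with empty pASK-IBA3plus or pASK-IBA5plus given your dose at inoculation. There, induction at OD600 0.5 avoids any detectable slowdown and still shows protein-driven arrest.

Whether your BL21 system behaves similarly is an open question, so begin with OD600 0.5 and confirm that your empty vector grows equally well with and without ATc. Then measure the enzyme's cost against that empty vector, induced at the same density.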